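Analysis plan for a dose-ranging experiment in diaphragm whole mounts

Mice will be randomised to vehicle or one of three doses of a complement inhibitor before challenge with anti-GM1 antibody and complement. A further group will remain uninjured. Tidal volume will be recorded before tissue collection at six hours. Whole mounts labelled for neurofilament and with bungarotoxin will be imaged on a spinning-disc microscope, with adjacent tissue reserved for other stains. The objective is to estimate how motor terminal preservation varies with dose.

The fluorescence in these stacks comes from antibody bound to neurofilament protein, whether that protein belongs to an intact branch or to debris. Six hours after injury, broken pieces can still lie over the endplate. Integrated intensity, stained volume and positive counts could therefore produce a flat dose response for an effective drug. The primary outcome will instead be the percentage of terminals with normal branching.

1. We will examine pilot injured and uninjured whole mounts to establish whether staining fragments or vanishes, since the existing evidence is slight and comes from sections. Criteria and reference images will be fixed before doses are compared. Any change of injuring antibody, its dose, strain or timing will require a new pilot.
2. At least 100 endplates per mouse will be selected with only the bungarotoxin channel visible.
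3. An observer unaware of allocation will label terminals normal if their branches are continuous and well defined, fragmented if they consist of separated pieces or puncta, and absent if staining does not exceed background. No amount of brightness will qualify a fragmented terminal as normal.
4. Suspected breaks will be traced plane by plane, because projections can hide gaps and stack boundaries can cut branches. Uninjured tissue will define acceptable irregularity.
5. Each mouse will contribute one value, 100 × normal / (normal + fragmented + absent), to the dose comparison. Fragmented and normal terminals will never be combined.
6. All three percentages will be reported. Intensity and coverage will be secondary outcomes.
7. We will check that uninjured mice score overwhelmingly normal, that a second blinded observer agrees, and that antibody deposition is similar across challenged groups.
8. Scores will be compared with C3c, membrane attack complex deposition and tidal volume. Unchanged signal in mice with complement deposits and impaired breathing will prompt inspection of shape before any claim of preservation.

Fragmentation will be interpreted as cytoskeletal injury, without implying permanent denervation.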